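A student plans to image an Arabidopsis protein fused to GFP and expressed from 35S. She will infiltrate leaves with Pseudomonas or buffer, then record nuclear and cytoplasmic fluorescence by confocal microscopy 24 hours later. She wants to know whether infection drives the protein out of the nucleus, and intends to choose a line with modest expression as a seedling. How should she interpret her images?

Confocal images arise from light emitted by the tagged molecules, so nuclear brightness reflects both their abundance and their location.

**1. Would dimmer nuclei demonstrate export?**

No, because the whole cell might contain less fusion. About a day into Pseudomonas infection, some 35S transgenes give more product, some the same, and at least one gives less signal. Laboratories report conflicting outcomes, so she must test her own line.

**2. How can she tell whether expression is still modest?**

Seedlings cannot tell her, and GFP reveals nothing about the native protein. She should collect infected and buffer-treated leaves of her line and wild type, from at least three plants each, at 16 hours and at imaging. She should then blot with an antibody that sees both forms, correct for total protein, and compare the two infected genotypes.

**3. What should she report?**

If abundance changes, she should quote the infected level beside the images. She should claim redistribution only if the background-corrected ratio of nuclear to cytoplasmic signal falls in intact cells.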